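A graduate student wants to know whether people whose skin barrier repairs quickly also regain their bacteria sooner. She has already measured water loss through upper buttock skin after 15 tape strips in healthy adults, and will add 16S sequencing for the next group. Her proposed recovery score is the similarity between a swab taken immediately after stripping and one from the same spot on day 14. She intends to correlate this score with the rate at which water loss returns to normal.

**Question 1. Would a lack of correlation show that the two kinds of recovery are unrelated?**

No. Fifteen strips usually take this site below the layers where bacterial DNA is detectable. Her first swab would probably fail or be dominated by contaminants, so everyone could score poorly whatever their actual recovery. She needs a deep reference from about 10 strips, where a community can still be sequenced. Substituting intact skin alone could also understate recovery, as day 14 communities tend to look like the deeper stratum corneum.

**Question 2. How should she collect samples that support a meaningful score?**

She should first measure 16S copies by qPCR at 0, 5, 10 and 15 strips, taking the deepest level dependably above blanks as her reference. This check matters because the depth limit has only modest support and labs disagree.

On day 0, she assigns three patches of roughly 2 cm² on one buttock to 0, 5 and 10 strips, modified by her pilot. Each gets a single immediate swabbing of about 50 firm strokes with a moistened swab. The other buttock receives four 15-strip wounds with no prior swabbing. She samples one apiece on days 1, 3, 7 and 14, so that no swab disturbs a later sample. Intact patches at those visits reveal background drift.

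Air-exposed swabs go through the same processing, and every baseline must exceed them. Any pre-amplification needs a check for distortion.

**Question 3. What should she correlate with barrier repair?**

She should calculate weighted UniFrac from each follow-up to the same person's surface and deep baselines. She can then relate repair rate to a summary chosen in advance, such as the area under each distance curve, and report both results. Smaller areas mean that the community stayed closer to that baseline. Remaining far from the surface profile at day 14 need not mean that recovery has failed.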